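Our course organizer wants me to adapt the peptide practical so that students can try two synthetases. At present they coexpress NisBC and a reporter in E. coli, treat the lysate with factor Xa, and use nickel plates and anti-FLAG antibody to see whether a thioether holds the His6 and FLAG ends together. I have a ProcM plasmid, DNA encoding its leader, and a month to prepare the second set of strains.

The first thing to settle is the epitope. Reusing FLAG would save buying an antibody, but it sits in the peptide being modified, so acceptance by NisBC is no promise of acceptance by ProcM. With that strongly acidic tag near the ring, ProcM can yield no cyclized reporter despite its own leader and its broad natural range. The class would conclude that a good enzyme does nothing.

My starting construct will have the ProcM leader, His6, and HA, which carries much less charge. I need to order anti-HA now. I'll pilot the FLAG form next to it, because the advice has little testing behind it and features other than charge could matter.

Each lysate gets a digested well and a mock-digested well. Dividing the first signal by the second and multiplying by 100 gives percent resistance. My baselines will be a strain lacking the synthetase and separate alanine replacements of the serine and cysteine. If only the HA form rises above them, that is the strain the students get.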